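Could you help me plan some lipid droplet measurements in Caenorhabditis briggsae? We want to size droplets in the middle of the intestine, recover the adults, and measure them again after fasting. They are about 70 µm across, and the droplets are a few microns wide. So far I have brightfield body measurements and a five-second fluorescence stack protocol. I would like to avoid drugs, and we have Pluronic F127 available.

Plan to flatten the animals as well as embed them. Adult C. elegans of this width cover around 120 µm during a stack like yours in 30% gel, and a gentle squeeze with 40 µm spacers still allows a couple of dozen microns. A 30 µm gap supplies enough friction against the glass to bring that to 1–2 µm.

Choose beads using compression = 1 − (bead diameter / worm diameter), aiming for 0.5–0.6. For you, 30 µm polystyrene beads give 0.57.

Mix them into 30% w/v F127 at 4°C. Put about ten worms in 10 µL of buffer on a slide, then apply the suspension around the drop and onto a coverslip. Within two minutes, press the coverslip down evenly onto one layer of beads, displacing the buffer. Let it set at room temperature and keep sessions within ten minutes. Lift the coverslip and dissolve the gel in buffer for recovery.

Labs report mixed success even with C. elegans, and your species is an extrapolation. First track a gut landmark and compare recovered animals with unmounted ones.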